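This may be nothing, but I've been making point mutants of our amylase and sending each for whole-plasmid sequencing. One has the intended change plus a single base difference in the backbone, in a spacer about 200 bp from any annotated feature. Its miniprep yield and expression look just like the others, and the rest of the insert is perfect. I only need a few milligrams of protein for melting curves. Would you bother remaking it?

No, I'd go ahead and use it. A backbone change in a spacer doesn't alter the amylase you purify, so it won't affect the melting curves. It could only plausibly matter through copy number or expression, and your normal miniprep yield and expression already cover both.

The difference may have come from the mutagenesis PCR, been present in the parent, or be a sequencing miscall, particularly if it sits in a homopolymer or methylation site. None of those calls for resequencing. Note it on the plasmid map so it doesn't puzzle the next person, and purify this mutant alongside the others.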